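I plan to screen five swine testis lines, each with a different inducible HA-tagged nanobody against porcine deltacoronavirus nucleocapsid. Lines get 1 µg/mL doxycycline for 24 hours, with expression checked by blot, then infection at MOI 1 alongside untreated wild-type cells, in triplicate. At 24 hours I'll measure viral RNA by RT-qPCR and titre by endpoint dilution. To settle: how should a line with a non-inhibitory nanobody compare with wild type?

A nanobody that does not interfere with nucleocapsid function leaves entry, RNA synthesis and assembly to proceed normally. The other difference to weigh is that the lines receive doxycycline while wild type does not. Doxycycline can affect mitochondrial translation and cell growth, but 1 µg/mL, roughly 2 µM, is a routine induction dose, and the exposure lasts only one to two days. Making a small nanobody is also a light burden. These effects, along with ordinary differences between derived lines, might shift yield modestly, but are unlikely to produce the tenfold or greater fall expected of a convincing inhibitor.

All lines share the same induction, so a general drug effect would also appear across the panel. Endpoint titres themselves scatter by roughly threefold, so small differences should not be counted as hits.

A line with a non-inhibitory nanobody should therefore look essentially like wild type at 24 hours despite a clear HA band, with viral RNA within roughly one or two cycles and titre within roughly half a log.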